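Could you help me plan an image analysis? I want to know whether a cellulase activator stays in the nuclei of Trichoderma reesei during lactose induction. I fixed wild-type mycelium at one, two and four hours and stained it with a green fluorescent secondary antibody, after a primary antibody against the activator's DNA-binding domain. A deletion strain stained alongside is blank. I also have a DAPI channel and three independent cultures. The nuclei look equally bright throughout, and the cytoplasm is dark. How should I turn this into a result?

Measure the background-corrected green signal inside nuclei outlined from the DAPI channel, so that dim nuclei count as well as bright ones. Use unsaturated images with identical staining and acquisition settings, and take the background from nuclei of the deletion strain. Average the nuclei within each culture, divide by that culture's one-hour mean, and plot the three cultures with a confidence interval for the change.

Steady green nuclei can mislead when a factor is followed through a GFP tag. The factor can be destroyed while its protease-resistant GFP keeps glowing, apparently still inside the nucleus. That situation calls for a time-matched Western blot to separate full-length fusion from free GFP.

Your strain is wild type, however, and the color comes from antibodies applied after fixation. There is no tag to outlive the protein, and the blank deletion strain supports the specificity of the stain. Go ahead with the usual reading. If the interval excludes a meaningful decline, report that nuclear staining for the activator was maintained from one to four hours.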